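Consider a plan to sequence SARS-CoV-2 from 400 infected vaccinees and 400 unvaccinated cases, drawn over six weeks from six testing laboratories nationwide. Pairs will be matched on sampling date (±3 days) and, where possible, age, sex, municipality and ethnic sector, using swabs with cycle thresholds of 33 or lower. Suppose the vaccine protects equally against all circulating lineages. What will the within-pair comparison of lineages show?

Let's start with what equal protection does. If the vaccine cuts every lineage's infection risk by the same factor, we get fewer cases but the same lineage proportions. Only pairs with different lineages are informative. If a variant makes up 10% of cases, we expect roughly 400 × 2 × 0.1 × 0.9, or 72, such pairs, somewhat fewer after local matching and sequencing failures. They should split about 36 to 36, give or take four, and we would need about 45 to 27 to suggest a difference.

Could separate transmission clusters produce that? We would need an outbreak contributing around twenty variant cases to just one arm, or several smaller ones leaning the same way. That is plausible in one town, but we are sampling nationwide through six laboratories over six weeks, matching on municipality and sector where possible. Most chains should contribute only a few cases and fall on either side, adding a little noise without a consistent direction.

Could lineage replacement outrun our matching? Even if a variant's odds double weekly, three days shifts them by only about 35%, and most gaps are shorter. Since either partner can be sampled first, those shifts should largely cancel.

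We should therefore see no systematic lineage difference within pairs. Some pairs will differ, but the vaccinee will carry a given variant about as often as the control does, giving matched odds ratios near one, with wide intervals for rare lineages.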